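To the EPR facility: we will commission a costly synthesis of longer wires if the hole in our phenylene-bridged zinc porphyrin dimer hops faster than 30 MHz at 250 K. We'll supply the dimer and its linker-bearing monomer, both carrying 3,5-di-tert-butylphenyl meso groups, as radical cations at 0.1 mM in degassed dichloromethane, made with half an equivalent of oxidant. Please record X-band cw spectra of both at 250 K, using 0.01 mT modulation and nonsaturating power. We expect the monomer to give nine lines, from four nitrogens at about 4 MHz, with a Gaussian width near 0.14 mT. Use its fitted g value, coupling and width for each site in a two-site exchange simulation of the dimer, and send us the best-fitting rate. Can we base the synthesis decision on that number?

Your threshold is in a range that the spectrum can sense, since four nitrogens at 4 MHz give an rms spread of about 6.5 MHz, or 41 million radians per second. What I need to know is whether a monomer really behaves like one site of the dimer.

The matching substituents and linker should make g and the nitrogen coupling transferable. Intermolecular exchange at 0.1 mM is only around a million per second even at a typical diffusion limit, and your modulation and power should not distort the lines. The dimer tumbles more slowly, which could add some broadening, but I would expect little in dichloromethane and it would tend to understate the rate.

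The Gaussian width is more troubling. It probably comes largely from unresolved proton couplings, including those of the meso aryl groups. In the monomer the hole stays with one set of protons, but in the dimer hopping averages them just as it averages the nitrogens. That contribution would fall from 0.14 mT toward 0.10 mT, while your simulation holds it fixed. Taking your width as peak to peak, the simulated fast-limit envelope would be about 4% too broad. That matters when the entire narrowing available is only 29% and flattens out at high rates. The fit can compensate only by hopping faster, so it risks lifting a marginal dimer over your threshold.

The dimer can also take a second charge. Half an equivalent limits this, but if the sites oxidise nearly independently, an exchange-coupled dication could mimic fast hopping.

So I would not commission the synthesis on that number as specified. I am confident about the direction of the width bias, though less so about its size. We should fit with the unresolved protons included as couplings that exchange with the hole, and confirm that the dimer's line shape is unchanged with much less oxidant. Go ahead if the resulting lower bound clears 30 MHz.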